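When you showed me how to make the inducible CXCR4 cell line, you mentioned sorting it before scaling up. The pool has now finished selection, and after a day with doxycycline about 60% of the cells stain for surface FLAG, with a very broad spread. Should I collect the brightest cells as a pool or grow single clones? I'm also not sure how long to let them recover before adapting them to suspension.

I'd sort a pool. A broad spread with 60% positive is normal after selection, and a pool is usually fine for protein production and saves about a month over cloning.

1. Induce for 16 to 24 hours, lift with EDTA rather than trypsin, which cuts FLAG, and stain cold without azide. If you use M1 antibody, wash out the EDTA and include 2 mM calcium.
2. Gate on live singlets against an uninduced control. Collect the brightest 10 to 20%, skipping the top 1%, which can grow poorly. Aim for at least 500,000 cells.
3. Plate fairly densely without doxycycline, ideally in tetracycline-free serum. Restore selection after two or three days.
4. Allow two or three passages, usually 10 to 14 days, until doubling time is normal and viability exceeds 90%. Recheck induction and freeze several vials.
5. Start suspension at about 0.5 million cells/mL, shaking at roughly 120 rpm, and reduce serum over two to three weeks. Keep an adherent flask going until you've confirmed expression in suspension.

Clones are better if you need uniform expression, or if the pool drifts back after a second sort. As insurance, sort single cells into two 96-well plates of conditioned medium in the same session. If you need them, screen 12 to 24 for good growth, strong induction and low leakiness.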